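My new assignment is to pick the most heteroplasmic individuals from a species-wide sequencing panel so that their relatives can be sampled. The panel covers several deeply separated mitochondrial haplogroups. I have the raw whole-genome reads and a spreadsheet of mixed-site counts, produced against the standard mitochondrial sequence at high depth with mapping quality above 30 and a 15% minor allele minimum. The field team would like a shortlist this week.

If I simply sort this spreadsheet, I may be ranking individuals by their distance from the reference. Those filters sound reassuring, but a distant haplogroup can still accumulate substantial false heteroplasmy and crowd the top of the list. The ranking has to wait until everyone is mapped to their own haplogroup.

I'll place the whole panel on a coding-region tree, then take one complete reference near the root of each major branch. It should have no gaps, nonsense variants or clustered reversions, and few private mutations. Keeping the settings fixed, I'll map everyone to each reference in turn and recount mixed and missing coding sites.

There is little evidence on how large the effect is across species, so I'll measure it with rank tests between references within each haplogroup. If every group looks cleanest on its own reference, the old spreadsheet was probably biased.

The shortlist will come from the matched counts. Anyone still extreme needs checking for contamination and nuclear mitochondrial copies before we send people into the field.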